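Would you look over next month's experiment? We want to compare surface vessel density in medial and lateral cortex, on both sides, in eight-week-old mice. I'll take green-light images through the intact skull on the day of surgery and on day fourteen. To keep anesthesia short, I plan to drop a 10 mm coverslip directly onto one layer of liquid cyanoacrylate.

A quick count could wrongly make lateral cortex look vessel-poor. Cyanoacrylate coverslipped as one wet layer leaves irreversible blind patches, mainly around the rim. NOA61 adhesive leaves fewer and shows more vessels at both your time points.

Mount the glass with it, clear every bubble under magnification, then cure with the eyes covered (310–330 nm, two to five minutes). Setting on demand may be its advantage, though thin glue coats might do as well. Because labs' results disagree, check both preparations on surplus cadavers. Write NOA61 into next month's protocol.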